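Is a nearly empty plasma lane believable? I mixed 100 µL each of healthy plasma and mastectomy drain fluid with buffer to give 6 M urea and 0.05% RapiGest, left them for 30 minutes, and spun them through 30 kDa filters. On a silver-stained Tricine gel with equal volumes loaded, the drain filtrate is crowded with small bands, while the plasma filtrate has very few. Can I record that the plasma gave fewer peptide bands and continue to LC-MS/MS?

Best answer: Yes, go ahead. A thin lane is suspect when fluid has been filtered in urea alone, because that preparation recovers peptides poorly and can make a rich sample look empty. Both of your samples contained 0.05% RapiGest before the spin, so that concern does not apply and there is no need to extract them again. Healthy plasma is also expected to yield several times fewer peptides than wound fluid. Record the difference as you saw it, then acidify and desalt the filtrates and run them undigested as usual.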